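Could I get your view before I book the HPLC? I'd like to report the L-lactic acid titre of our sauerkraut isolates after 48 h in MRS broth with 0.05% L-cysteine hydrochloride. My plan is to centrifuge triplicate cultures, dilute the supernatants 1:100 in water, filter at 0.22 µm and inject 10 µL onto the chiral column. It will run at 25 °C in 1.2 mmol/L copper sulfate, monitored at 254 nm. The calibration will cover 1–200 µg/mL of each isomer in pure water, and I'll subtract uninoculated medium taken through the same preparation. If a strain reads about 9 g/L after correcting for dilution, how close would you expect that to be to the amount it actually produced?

I'd expect it to be close. At 1:100, 9 g/L becomes 90 µg/mL, in the middle of your calibration, and the blank removes any lactate already in the medium.

What could spoil it is using standards in water for samples in broth. The separation and detection both rely on copper complexes, and cysteine binds copper. However, you're injecting only about 5 µg/mL of the hydrochloride, roughly 0.03 mmol/L, against about 1 mmol/L lactate and a continuously renewed 1.2 mmol/L copper. That's too little to shift the response appreciably. Acetate, citrate and amino acids can give peaks of their own, but they're diluted a hundredfold too, and your medium blank will show where they run. Lactate is very soluble, so spinning and filtering should lose almost none.

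So the reading holds, and I'd book the instrument. Report about 9 g/L as net L-lactic acid produced, with the spread of your triplicates, and expect analytical error of roughly 5%, or about 0.5 g/L.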